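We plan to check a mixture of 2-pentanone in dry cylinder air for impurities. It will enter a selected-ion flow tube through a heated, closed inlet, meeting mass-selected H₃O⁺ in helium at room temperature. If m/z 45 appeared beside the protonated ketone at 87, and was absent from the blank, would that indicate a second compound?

It is fair to ask whether the measurement could make that peak. Iron added to an enzyme assay can, probably by cleaving a peroxide bond, produce an isomer that gets credited to the enzyme.

When very dry air passes through an active-capillary discharge, this ketone does give 45. Proton transfer from m/z 29, probably N₂H⁺, outweighs NO⁺ addition and breaks it up almost completely, as though the protonated molecule had undergone collisions.

But that needs the energetic donor, which your instrument doesn't supply. Your air never crosses a discharge, and the mass filter admits H₃O⁺, which under these conditions leaves small ketones intact. So yes, take 45 as evidence of another compound. Acetaldehyde is a candidate, and you can identify and quantify it by your normal procedure.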